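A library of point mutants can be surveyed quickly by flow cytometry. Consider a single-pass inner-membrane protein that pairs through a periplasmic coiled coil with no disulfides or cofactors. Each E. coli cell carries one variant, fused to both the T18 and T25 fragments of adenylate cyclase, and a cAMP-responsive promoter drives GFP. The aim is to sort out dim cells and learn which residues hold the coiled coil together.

The usual library uses full-length fusions, which preserve topology but can leave defective variants bright, possibly through membrane crowding or bridging by native partners. Build yours without the anchor. Remove the cytoplasmic tail and transmembrane helix, retain the entire periplasmic region, and tag its N-terminus. Omit any signal peptide, so that pairing happens in the cytoplasm. Sort only after wild type clearly outshines empty vectors, and immunoblot dim clones to exclude degradation. Support for this design is limited to plate assays, so compare several variants in both formats on your cytometer.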